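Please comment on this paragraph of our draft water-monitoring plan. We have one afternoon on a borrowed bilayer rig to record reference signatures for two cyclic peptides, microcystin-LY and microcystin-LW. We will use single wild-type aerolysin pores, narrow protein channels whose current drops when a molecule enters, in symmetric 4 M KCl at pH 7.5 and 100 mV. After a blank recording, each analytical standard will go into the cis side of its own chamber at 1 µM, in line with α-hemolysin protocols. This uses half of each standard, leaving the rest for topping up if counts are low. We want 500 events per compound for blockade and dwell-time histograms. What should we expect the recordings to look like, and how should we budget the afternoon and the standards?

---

Your paragraph assumes that a low count would mean too little peptide, so it is worth asking what else would give few events.

From their known chemistry, both compounds carry about two negative charges at pH 7.5, with no arginine to offset them. With the trans side positive they should be drawn towards the pore, although 4 M KCl will screen that attraction. Poor capture is therefore possible, but cannot be assumed. Inadequate signal seems unlikely for molecules of about 1 kDa in such conductive buffer, and your blank should reveal spontaneous gating.

The concern that survives is the concentration borrowed from α-hemolysin. Aerolysin is narrower, lacks a wide vestibule and has positively charged residues at its entrance. A ring cannot uncoil to thread through, and these hydrophobic peptides may bind more strongly in concentrated salt. They could well lodge at the entrance for a long time, with another arriving soon after each departure. A nearly always occupied pore gives few separable events, just as a nearly empty one does. Topping up would then worsen the recording while consuming your reserve.

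I would expect deep, long blockades, perhaps tens of milliseconds to seconds, with a real risk that at 1 µM they crowd together and resemble a clogged pore. LW may stay longer than LY, though their histograms could overlap. I am moderately confident about long events and much less sure of the capture rate.

I would therefore start each chamber near 10 nM, using half a percent of the standard, and increase roughly threefold every few minutes as needed. Decide each addition from the time spent at the blank's open-pore current. Long open stretches justify more peptide, whereas a mostly blocked trace calls for a brief voltage reversal and no addition. If capture proves poor, you will still reach 1 µM within about twenty minutes with nothing wasted.

Allow an hour for setup and blanks and ninety minutes per compound. One clean event every five seconds gives you 500 in about 42 minutes.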